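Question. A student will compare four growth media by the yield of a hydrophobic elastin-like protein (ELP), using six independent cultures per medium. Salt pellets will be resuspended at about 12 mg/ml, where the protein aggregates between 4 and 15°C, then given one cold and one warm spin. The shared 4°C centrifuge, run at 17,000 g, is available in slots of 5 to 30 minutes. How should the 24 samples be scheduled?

Model answer. Too little replication is the familiar objection, but six independent cultures per medium is a reasonable provision.

The weak point is that a step of variable length will act on a product poised at the start of aggregation. In this region recovery is partial and depends on time, probably because a longer spin sweeps down more of the nascent particles. A duration that looks like a matter of convenience becomes an experimental variable.

Samples given long slots will consequently appear less productive. Recovery can be roughly 80% after a few minutes and 65% after thirty, although these values are based on one construct. If each medium had its own slot, equally good media could appear to differ by about a fifth, and replication would only make the false ranking look secure. Mixing slot lengths at random would add scatter instead.

The student should fix one short cold spin before booking anything. Aliquots of a pooled sample should be spun for 2, 5, 10 and 30 minutes, with ELP measured in both fractions, to find the briefest run that clears contaminants. That time, perhaps just 2 minutes, then applies to every sample however long the slot. Each run should contain all four media, with supernatants removed at once and temperatures checked. Adding urea to escape the timing problem is a poor first move, since 4 M can raise the transition above 50°C and leave the warm spin with nothing to collect.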